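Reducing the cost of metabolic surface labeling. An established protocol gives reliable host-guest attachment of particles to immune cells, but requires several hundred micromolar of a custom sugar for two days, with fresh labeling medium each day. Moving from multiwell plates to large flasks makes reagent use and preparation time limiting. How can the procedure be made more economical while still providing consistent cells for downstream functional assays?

The best first move is to reduce the medium volume per cell and label only as many cells as the assays need. Expand cultures without sugar, then label for the final two days, timing them to reach about 80% confluence at harvest. A T175 can usually manage with 18 to 20 mL on a level shelf.

Next, test whether the daily change is necessary. In a small plate, compare full, half and quarter concentrations, each with daily replacement, a single 48 hour dose or only the final 24 hours. Match the flask's cell density and medium depth so that the result transfers. If a single dose falls short, try a small second day top-up. For acetylated sugars, reducing serum may limit hydrolysis in the medium, but it can also alter immune cell behavior.

Judge each condition by particle attachment, since multivalent binding may plateau well before sugar incorporation does. Choose the cheapest condition comfortably on that plateau, then confirm viability, activation state and one functional readout in a flask against the original protocol. If the tag is adamantane, labeling itself can activate macrophages, at least the RAW 264.7 line, so a lower dose or shorter exposure may change their behavior even when attachment holds. In that case, compare CD86 and CD11b between protocols and keep labeled cells without particles as an assay control.

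To save preparation time, freeze concentrated stock in single-use aliquots and harvest one pooled batch for several assays. Keep the interval between washout and assay fixed, because turnover and division dilute the label. Freezing labeled cells is also worth testing for large campaigns, provided attachment and function survive thawing.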